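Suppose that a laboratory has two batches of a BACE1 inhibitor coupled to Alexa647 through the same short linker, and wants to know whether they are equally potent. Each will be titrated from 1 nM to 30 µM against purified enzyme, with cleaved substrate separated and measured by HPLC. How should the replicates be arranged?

Dye fluorescence contaminating the readout is the familiar worry, but chromatography separates the product from the probe. More interesting is the size of the label, since a passenger as big as its carrier can make or break binding contacts. On one BACE1 inhibitor, the Alexa647 conjugate is over a hundred times weaker than the Alexa488 version.

That misleads only when a conjugate stands in for a different molecule. Here a compound is being compared with itself, so any penalty falls equally on both batches, and the titration is wide enough to accommodate it.

Run the batches side by side on three separate days, with fresh dilutions and duplicate reactions. Fit both IC50 values each day, and report the geometric mean of their ratios with its confidence interval.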